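A virologist who sees capsid staining fade as HIV-1 enters the nucleus might reasonably assume that the capsid has been shed. However, a coat of the host protein CPSF6 keeps antibodies off it. Displacing that coat restores staining in HeLa-derived cells, while T cells also need methanol extraction, for unknown reasons.

Surface labelling can deceive without any coat. The channel protein TMC1 of mice reacts weakly with a biotin reagent even when it has reached the plasma membrane, so delivery looks poor. Its external lysines, which the reagent needs, are probably inaccessible. Both assays count available sites, and both are easily misread as counting molecules.

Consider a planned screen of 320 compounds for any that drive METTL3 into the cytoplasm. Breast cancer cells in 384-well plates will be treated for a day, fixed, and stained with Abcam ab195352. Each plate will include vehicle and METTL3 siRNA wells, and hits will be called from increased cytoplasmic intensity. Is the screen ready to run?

Success depends on recognizing a protein after it changes compartment, when new contacts or a new shape could conceal it. Relocated METTL3 is in the position of the nuclear capsid or the delivered channel. If it goes unlabelled, effective compounds will be discarded, while the vehicle and siRNA wells look perfect.

That is the expected outcome with ab195352. It is specific by knockdown and detects both pools on blots, but gives little cytoplasmic immunofluorescence. In contrast to the capsid, no coat has been demonstrated and no stripping treatment is established, so the antibody must change.

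Substitute Proteintech 15073-1-AP, and titrate it against depleted cells in both compartments. Add positive-control wells given 5 mM aspirin and 3 mM nicotinamide for 24 hours. Verify their shift by fractionation and with tagged METTL3, and begin screening only when the stain detects that cytoplasmic gain.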